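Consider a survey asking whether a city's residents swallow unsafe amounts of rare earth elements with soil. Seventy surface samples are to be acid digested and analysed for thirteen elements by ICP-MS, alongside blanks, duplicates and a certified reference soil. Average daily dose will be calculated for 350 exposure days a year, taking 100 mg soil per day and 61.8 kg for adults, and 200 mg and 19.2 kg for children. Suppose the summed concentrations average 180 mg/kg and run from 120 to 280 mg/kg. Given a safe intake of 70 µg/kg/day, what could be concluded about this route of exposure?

The ingested dose is soil concentration multiplied by daily soil intake and the fraction of the year exposed, divided by body weight. At 180 mg/kg, an adult swallows 18 µg of rare earths per exposure day and a child 36 µg. Dividing by body weight and multiplying by 350/365 gives about 0.28 and 1.8 µg/kg/day. At 280 mg/kg, the doses are about 0.43 and 2.8 µg/kg/day.

Real people vary around these fixed inputs, but could they vary enough to matter? Even on the richest soil, the child's dose is 25 times below the limit, and reaching it would take roughly 5 g of soil daily, which means persistent, deliberate soil eating. A 10 kg toddler swallowing twice the assumed amount of that soil every day would still receive only about 11 µg/kg/day. Ordinary variation cannot close the gap.

Incidental soil ingestion is therefore well within the safe intake for both groups. Children receive about six times the adult dose, yet average under 3% of the limit, while adults average about 0.4%.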